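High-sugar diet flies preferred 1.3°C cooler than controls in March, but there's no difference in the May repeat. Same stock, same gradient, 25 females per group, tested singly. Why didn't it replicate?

My best bet is sampling noise, with March overestimating a small or absent effect. Assuming a standard deviation of 2°C, each experiment's difference carries a 95% interval of about ±1.1°C, and you'd miss even a real 1.3°C effect about four times in ten.

First, fit both datasets together and look at the diet by month interaction. If its interval comfortably includes zero, the runs may not really disagree. Then plot the flies by vial and day, and see which group moved:

- If one or two vials drive March, suspect crowding or food condition. Standardize egg density and use at least five vials per diet.
- If the high-sugar flies moved, the treatment may have differed. Check the recipe, days on diet, age and mating status. High sugar delays larval development, so matching setup dates doesn't match ages.
- If the controls moved, check room humidity, plate calibration, time of day and time off food, since hungry flies prefer cooler temperatures.

To settle it, run about 65 females per diet, enough to detect 1°C, across three independent cohorts with fresh food batches. Interleave the diets blind within the same two-hour window each day. Lone flies usually settle in about three minutes, so one reading then fits 24 to 30 flies into each window. Check that against your usual duration on both diets first, since sluggish flies may need longer. Measure triglycerides in siblings to confirm the diet worked. If the diet worked and preference still doesn't shift, report all the runs and treat any effect as small.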